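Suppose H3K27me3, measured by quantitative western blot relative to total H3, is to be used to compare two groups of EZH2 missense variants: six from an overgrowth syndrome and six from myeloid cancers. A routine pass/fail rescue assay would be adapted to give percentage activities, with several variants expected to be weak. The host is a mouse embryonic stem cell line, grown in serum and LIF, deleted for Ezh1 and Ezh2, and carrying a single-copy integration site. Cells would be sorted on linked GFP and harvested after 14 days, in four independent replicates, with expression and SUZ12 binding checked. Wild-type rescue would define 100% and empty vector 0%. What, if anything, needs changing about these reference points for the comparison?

The blot gives us the amount of H3K27me3 per histone after two weeks of methylation, turnover and division, so let's see what each end of that scale means.

At the bottom, could anything besides the variant's own catalysis produce signal? With EZH1 present, an inactive EZH2 could shift the background by competing for partners, and empty vector would be a questionable zero. But both enzymes are deleted, so there is no residual activity to stimulate or inhibit. A catalytically dead construct should give the same antibody background as empty vector, and would add little.

Could an active variant read as zero because there is no existing mark to build on? PRC2 can establish methylation from scratch, and fourteen days allows many divisions for it to accumulate. A variant that spreads the mark poorly would read low, but that is a real defect. Differentiation or selection might distort things, although these cells can self-renew without PRC2 in serum and LIF, and GFP sorting selects those expressing the construct.

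At the top, wild type comes from the same single-copy site as every variant, and the expression and SUZ12 checks would expose unstable or unassembled proteins. It needn't match parental cells, since both groups share the denominator. The mark could plateau and make a mildly slow enzyme look normal, but that would still be a true measure of cellular rescue, which is what these percentages describe.

What about the weak variants? Four replicates will show their scatter, but a pass/fail blot has never had to distinguish 5% from 15%, and normalizing to H3 won't correct a nonlinear response. I'd run one dilution series of wild-type lysate into empty-vector lysate to establish the linear range and detection limit.

Neither reference point needs changing. Keep wild-type rescue as 100% and empty vector as 0%.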